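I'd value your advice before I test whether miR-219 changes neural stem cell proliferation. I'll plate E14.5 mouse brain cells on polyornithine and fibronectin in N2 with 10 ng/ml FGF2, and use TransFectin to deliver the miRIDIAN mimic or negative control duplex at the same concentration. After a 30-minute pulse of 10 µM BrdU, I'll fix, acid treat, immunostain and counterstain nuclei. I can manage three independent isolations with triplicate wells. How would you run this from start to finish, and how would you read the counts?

Lipid transfection was largely developed on robust, adherent lines and relies on cells being accessible and tolerating the reagent. These progenitors form an accessible, dividing monolayer, but are more delicate in serum-free N2, so toxicity could lower BrdU labelling. However, the control receives the same lipid and duplex load, and scoring a fraction of intact nuclei discounts simple cell loss. A false result would require substantial extra damage from the mimic itself, which is unlikely at modest doses and should show as condensed nuclei and sparse wells.

A practical run starts by expanding each isolation with daily FGF2, then replating at equal density. Transfect the next day at roughly 10–30 nM, including a fluorescent duplex well to check uptake, and refresh the medium after about four to six hours. At 48 hours, while cultures remain subconfluent, pulse with BrdU and fix in 4% paraformaldehyde for 15 minutes. Treat with 2 M HCl for 30 minutes at 37°C, neutralise in pH 8.5 borate, block, immunostain and counterstain. Count roughly 500 intact nuclei per well, recording pyknotic ones separately.

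Read BrdU-positive nuclei as a percentage of the total, pairing mimic and control within each of the three isolations. A consistent fall, for example from 30% to 20%, with similar pyknosis means that miR-219 reduces the S-phase fraction, supporting reduced proliferation. A rise supports the reverse, and no change despite good uptake means no detectable effect under these conditions.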